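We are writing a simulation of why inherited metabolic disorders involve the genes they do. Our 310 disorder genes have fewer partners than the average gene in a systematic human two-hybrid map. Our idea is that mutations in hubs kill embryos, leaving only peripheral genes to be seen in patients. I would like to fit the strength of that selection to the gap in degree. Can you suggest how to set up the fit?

The gap you fit needs a different baseline. Metabolism is sparsely connected in protein interaction maps, so your simulation could credit embryonic selection with an ordinary property of enzymes. Systematic screening leaves that property intact.

Assign Gene Ontology process terms and their ancestors, dropping electronic and physical-interaction evidence, and choose several dozen broad terms. Keep annotated network genes, and bar your disorder genes and related ones from the control pool. Sample a set equal in size to your retained list. Its mismatch is Σₜ(Dₜ − Sₜ)², with Dₜ and Sₜ the disorder and control counts for term t. Because enzymes serve several processes, separate quotas will fail. Instead, attempt up to 100,000 random gene exchanges, accepting each only when mismatch drops. Repeat from scratch 1,000 times.

Verify that mismatch settles well below its starting value. Inspect overlap carefully, since your list may leave few metabolic genes available, and try finer terms.

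Report degree quartiles against both matched and unmatched sets, and fit only the gap remaining after matching. If none remains, these data cannot distinguish your mechanism from functional composition.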